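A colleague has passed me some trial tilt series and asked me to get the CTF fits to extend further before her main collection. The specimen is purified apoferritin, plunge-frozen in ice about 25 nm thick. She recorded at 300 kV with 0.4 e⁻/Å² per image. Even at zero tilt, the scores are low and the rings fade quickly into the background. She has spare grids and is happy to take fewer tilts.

Would extra dose be wasted? That worry applies to milled lamellae at roughly 1–9 e⁻/Å², where untilted fit resolution follows thickness and added exposure mostly lifts the score. Her ice is only 25 nm deep, so it spans very little defocus, and 0.4 e⁻/Å² gives very little signal. Shot noise is the sensible suspect.

I'll go ahead and raise the exposure to about 3 e⁻/Å², taking fewer tilts to stay within her total dose. A few untilted images from fresh holes will tell me whether the fitted resolution improves.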